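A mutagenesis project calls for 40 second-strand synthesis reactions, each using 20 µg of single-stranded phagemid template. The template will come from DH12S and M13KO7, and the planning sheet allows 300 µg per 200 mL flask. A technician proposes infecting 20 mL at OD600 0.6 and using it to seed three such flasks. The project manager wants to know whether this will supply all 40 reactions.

A forecast of 900 µg, or 45 reactions, wrongly credits the final volume with making the DNA. Template comes from secreted particles, and in this system their output tracks the cells originally infected.

When helper is sufficient, that number is N = OD600 × 8 × 10⁸ × mL at infection. A 200 mL flask infected at 0.6 contains about 10¹¹ cells and can deliver 300 µg. The proposed seed contains a tenth as many. Proportionality therefore suggests about 30 µg, enough for one complete reaction, and dilution may eliminate even that. Surplus helper cannot raise N beyond the cells present.

Working backward, 40 × 20 = 800 µg requires at least three good flasks. Grow each to 0.6 at its full 200 mL, since infection at 0.05–0.1 yields several times less. Add 3N pfu, about 3 × 10¹¹, to each, add kanamycin to 75 µg/mL two hours later, and shake overnight without dilution.

This relationship has not held in every laboratory. Before booking the reactions, check each flask by running particles from 1 mL, digested with SDS and proteinase K, beside a known amount of template.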